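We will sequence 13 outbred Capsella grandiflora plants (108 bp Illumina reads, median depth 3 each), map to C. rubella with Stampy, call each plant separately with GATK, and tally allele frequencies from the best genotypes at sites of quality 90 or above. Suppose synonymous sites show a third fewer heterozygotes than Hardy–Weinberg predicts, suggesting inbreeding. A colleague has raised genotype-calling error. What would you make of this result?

Consider a heterozygous site in one plant. Its two alleles remain equally abundant through extraction, shearing and any time in the freezer. The decisive moment comes when fragments are sampled for sequencing, and only about three covering that site are read. All three come from the same chromosome a quarter of the time, and with two reads this happens half the time. With one read, heterozygosity is invisible. By the time GATK sees the site, it has often lost the state being measured.

Assuming roughly Poisson coverage with a mean of three, each allele has about a 22% chance of going unread. Among covered heterozygous sites, roughly 36% therefore show only one allele, which is enough to explain the whole deficit. The exact loss depends on the caller and filters, since a lone alternative read may be dismissed as error, and non-reference fragments may map slightly less well to C. rubella.

The quality threshold offers little protection. Site quality expresses confidence that a variant exists, without establishing each plant's genotype. Three good alternative reads from a heterozygote can give a convincing variant with a homozygous best genotype. Calling plants separately also forgoes the population frequencies that would help interpret such reads.

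Real inbreeding would need to be substantial. A coefficient of one third corresponds to about 50% selfing at equilibrium, which is implausible in self-incompatible C. grandiflora. Pooling differentiated populations could contribute, but would require similarly strong structure to explain everything.

The colleague is very probably right: the deficit is about what undercalled heterozygotes would produce in fully outbred plants, and it is not evidence of inbreeding. Inbreeding and allele frequencies should be estimated jointly across plants from genotype likelihoods, for example with ANGSD and ngsF. The deficit should also largely vanish at well-covered, single-copy sites or on deeper sequencing of a few plants.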